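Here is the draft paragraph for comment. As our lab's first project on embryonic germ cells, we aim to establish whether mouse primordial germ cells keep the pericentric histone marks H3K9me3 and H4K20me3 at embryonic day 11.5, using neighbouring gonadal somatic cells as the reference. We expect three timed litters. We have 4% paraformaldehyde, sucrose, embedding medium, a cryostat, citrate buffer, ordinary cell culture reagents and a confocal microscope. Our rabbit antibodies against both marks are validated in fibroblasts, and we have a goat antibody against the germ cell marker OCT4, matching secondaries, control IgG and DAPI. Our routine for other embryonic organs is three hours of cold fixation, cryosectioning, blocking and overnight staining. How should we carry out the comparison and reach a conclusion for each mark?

Neighbouring somatic cells look like an ideal reference because they share the section, fixative and antibody. The comparison nevertheless assumes that the epitopes are equally accessible in both cell types, which validation in fibroblasts does not establish.

Germ cells at this stage are known to be undergoing extensive reprogramming and nuclear reorganisation. If their pericentric chromatin carries different proteins or packs differently, crosslinking could hide a retained mark in germ cells alone. Bright somatic foci beside blank germ cells would then look like convincing loss, and would repeat in all three litters. IgG would not expose this, and OCT4 staining shows only that antibodies enter the nucleus. True loss is also plausible, so routine sections cannot decide between the accounts.

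Poor penetration through the tissue is less worrying, since it should affect adjacent cells alike. Dispersal of chromocentres matters more, because it could dim foci without removing the mark, but judging signal against DAPI-dense regions largely handles that. Citrate retrieval might reveal a hidden epitope, although continued absence afterwards could still mean incomplete unmasking. A preparation that loosens chromatin before it is crosslinked offers a more independent test, and the available reagents should suffice.

Each litter should therefore be divided. Process one gonad per embryo for cryosections with citrate retrieval. Pool and briefly dissociate the others, swell the cells in hypotonic sucrose, and dry them onto slides in dilute paraformaldehyde as nuclear spreads. Use the first litter to confirm that OCT4 remains identifiable, easing the swelling if necessary. Stain the marks separately, since both antibodies are rabbit, and compare pericentric enrichment in OCT4-positive and negative nuclei on the same slide, treating litters as replicates.

For each mark, reproducible pericentric staining in either preparation supports retention, and staining confined to spreads points to masking in sections. Absence in both, with somatic nuclei positive, supports loss or strong reduction. Retention seems somewhat more likely, with less confidence for H4K20me3, and neither mark should be declared lost from sections alone.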